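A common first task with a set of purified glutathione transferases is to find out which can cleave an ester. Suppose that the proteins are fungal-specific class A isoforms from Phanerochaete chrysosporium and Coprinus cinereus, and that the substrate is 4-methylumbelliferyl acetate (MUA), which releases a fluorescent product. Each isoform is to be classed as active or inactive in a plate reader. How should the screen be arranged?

These enzymes slowly cleave MUA without glutathione. Adding 5 mM glutathione accelerates some isoforms but leaves others undetectable, so scoring only with glutathione misses active enzymes. Assay each both ways, starting with 2 µM enzyme and 200 µM MUA and reading for an hour. Give each condition its own enzyme-free blank, because glutathione itself cleaves MUA. Inhibition of the glutathione-free reaction may also report ligand binding in some isoforms, subject to an independent binding test. Count an initial rate clearly above either matching blank as activity, and score inactive only when both conditions fail.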